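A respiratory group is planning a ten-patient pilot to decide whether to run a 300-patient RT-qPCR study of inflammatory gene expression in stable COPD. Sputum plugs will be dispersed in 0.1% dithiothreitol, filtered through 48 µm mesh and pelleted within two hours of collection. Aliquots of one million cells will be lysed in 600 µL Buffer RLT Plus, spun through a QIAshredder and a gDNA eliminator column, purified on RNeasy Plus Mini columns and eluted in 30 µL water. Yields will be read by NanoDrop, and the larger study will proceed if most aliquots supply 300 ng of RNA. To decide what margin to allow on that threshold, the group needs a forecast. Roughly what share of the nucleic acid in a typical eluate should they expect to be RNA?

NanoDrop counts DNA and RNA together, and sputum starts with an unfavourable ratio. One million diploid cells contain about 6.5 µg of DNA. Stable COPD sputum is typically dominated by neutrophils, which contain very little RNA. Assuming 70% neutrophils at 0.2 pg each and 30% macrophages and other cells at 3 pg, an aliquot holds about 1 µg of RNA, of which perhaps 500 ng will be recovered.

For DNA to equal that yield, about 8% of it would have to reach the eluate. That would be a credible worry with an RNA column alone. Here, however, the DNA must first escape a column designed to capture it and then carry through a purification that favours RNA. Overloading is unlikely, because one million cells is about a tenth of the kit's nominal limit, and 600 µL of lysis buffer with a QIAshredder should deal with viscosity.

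That covers the counted cells, but the pellet also holds uncounted bacteria. At about 4 fg of DNA each, ten million would contribute only 40 ng, whereas a hundred million would contribute 400 ng. The smaller figure looks reassuring, but it rests on a count that nobody has measured here. Nor is it established that columns meant for animal cell lysates remove bacterial DNA equally well. Calculation therefore cannot say whether this source is trivial or rivals the RNA.

What settles it is an empirical fact about sputum extraction. Bacterial DNA persists through this kind of preparation in large amounts, often tens of percent of the nucleic acid recovered. Tough cells probably escape lysis, although that mechanism remains a suspicion. NanoDrop then reports the DNA as though it were RNA.

A typical eluate should be expected to be only about half to two thirds RNA, a rough range resting on limited evidence. A reading of 300 ng could thus mean just 150 to 200 ng of RNA, and the provisional threshold should be about 600 ng by NanoDrop. Measuring a microlitre or two of each pilot eluate with an RNA-specific dye would reveal the actual share before 300 patients are committed.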